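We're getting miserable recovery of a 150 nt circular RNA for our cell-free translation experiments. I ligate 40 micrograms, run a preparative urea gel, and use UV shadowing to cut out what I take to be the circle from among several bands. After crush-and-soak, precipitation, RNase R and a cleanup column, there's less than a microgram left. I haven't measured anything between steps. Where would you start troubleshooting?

I'd first check that you're cutting the right band. If it's linear precursor or a linear dimer, RNase R will destroy most of what you recover. Run about 200 ng each of unligated RNA, ligation mix and RNase R-treated ligation mix at your preparative gel percentage, and stain with SYBR Gold. Look for a ligation-dependent, resistant band. A circle will also shift relative to linear markers at a second gel percentage.

If that band is faint, ligation is the bottleneck. The precursor needs a 5′ monophosphate, so treat triphosphate transcripts with RppH or transcribe with excess GMP. Ligate at around 1 micromolar to limit dimers, and try a splint with T4 RNA ligase 2 if conversion stays poor.

If it's strong, save equivalent fractions after each step and compare them on one gel. Elute finely crushed gel overnight in 0.3 M sodium acetate with 1 mM EDTA, repeat the elution, and precipitate with glycogen and three volumes of ethanol. Check that your column retains 150 nt RNA. Losses at RNase R suggest nicking or overdigestion, so try 1 unit per microgram for 15 minutes at 37 °C.

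Next time, digest before the gel and drop the final column. Locate the band using a stained side lane, since UV shadowing can damage your translation template.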